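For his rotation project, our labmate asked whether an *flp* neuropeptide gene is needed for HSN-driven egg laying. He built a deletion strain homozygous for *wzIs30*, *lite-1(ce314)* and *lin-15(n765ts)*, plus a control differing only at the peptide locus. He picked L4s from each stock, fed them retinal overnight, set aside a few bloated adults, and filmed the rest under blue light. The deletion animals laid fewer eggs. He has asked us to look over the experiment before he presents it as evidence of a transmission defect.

He should repeat the assay in animals with one copy of *wzIs30*, and examine their HSNs before interpreting the counts.

Some *wzIs30* homozygotes develop abnormal HSNs, whereas heterozygotes have normal-looking neurons and still respond readily to light. Damaged neurons should yield fewer eggs, just as poor transmission would. His control corrects for this only if the deletion leaves susceptibility unchanged, and a peptide mutant can be more vulnerable to transgenes expressed in HSN. Removing bloated adults is no guarantee, because the deletion may itself cause egg retention, and he would then be discarding his most affected mutants.

The repeat should run as follows.

1. Assemble and genotype four parental strains: the deletion with and without homozygous *wzIs30*, and the control with and without it. Keep all four homozygous for *lite-1(ce314)*, which removes blue-light avoidance, and *lin-15(n765ts)*, which the transgene rescues.
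2. Mate deletion males homozygous for the transgene to deletion hermaphrodites lacking it. Cross the two control strains in the same direction.
3. Pick YFP-positive late L4 hermaphrodites. Only the father supplies YFP, so these are heterozygous cross progeny.
4. Give them all-trans retinal for 24 hours, keeping siblings without retinal as controls.
5. Count eggs during 60 seconds of blue light in about 20 animals per group. Record latency and the fraction of nonresponders too.
6. Use YFP to inspect HSN cell bodies, processes and vulval synapses in every genotype, including any later rescue line.
7. Set up new crosses for each experiment, since selfing brings homozygotes back.

A deficit that persists with normal HSNs supports a signaling role. If the mutant neurons are still abnormal, signaling alone cannot be credited with the difference. His first result may well hold, since the evidence for transgene damage is qualitative and its effect on counts is unmeasured, but his present data cannot separate the two explanations.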